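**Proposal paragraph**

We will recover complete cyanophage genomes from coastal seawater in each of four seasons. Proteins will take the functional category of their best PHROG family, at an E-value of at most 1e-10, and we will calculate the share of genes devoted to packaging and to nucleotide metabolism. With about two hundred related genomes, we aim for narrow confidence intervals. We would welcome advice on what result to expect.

**Review**

These totals add up many copies of relatively few naming decisions. An error attached to a reference family recurs in every member, so more samples tighten the interval without removing the bias. A stricter match threshold does not help, because it tests membership alone.

Expect consistent proportions, then, without assuming that they are accurate. One widespread, misnamed family would inflate one category and deplete another. Whether these cyanophages carry any is unknown, but there is a likely example in Kuttervirus. The September 2021 release calls phrog_800 a small terminase subunit, although it is distant from the usual terminase pair, lies among nucleotide metabolism genes, and matches deoxynucleoside kinase structures. It probably belongs in your other category.

Please audit the families before counting. Flag normally single roles that occur twice in a genome, compare all profiles with pdb70 (probability above 80%, E-value below 1e-3, coverage inspected), and examine neighbouring genes. Where a duplicate's structure and context support the same alternative, reassign it however well it matches PHROG, and log the change. Count unresolved families as uncertain.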